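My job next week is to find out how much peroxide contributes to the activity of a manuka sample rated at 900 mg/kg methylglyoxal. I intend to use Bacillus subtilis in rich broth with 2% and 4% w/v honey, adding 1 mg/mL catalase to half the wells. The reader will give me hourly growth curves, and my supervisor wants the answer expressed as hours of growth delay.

Above all, I must run matching methylglyoxal (MGO), at 18 and 36 mg/L, with and without catalase. This enzyme dose usually shortens reagent MGO's delay in broth, so calling its entire effect peroxide could exaggerate my answer. Whether that happens inside honey is still open.

The hours recovered in honey will be my upper estimate. If the MGO wells recover time beyond replicate scatter, I will subtract it, stopping at zero, for a lower estimate. That range is only an unvalidated first attempt, so I will report the MGO rescue beside it.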